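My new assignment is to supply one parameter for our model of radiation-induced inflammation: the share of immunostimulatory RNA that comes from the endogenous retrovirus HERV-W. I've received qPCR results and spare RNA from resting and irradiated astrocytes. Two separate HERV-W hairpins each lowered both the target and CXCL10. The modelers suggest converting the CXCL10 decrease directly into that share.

That conversion could inflate HERV-W's share if other retroviral families fell too. Reduced interferon or NF-κB signaling might dampen their promoters regardless of sequence. This is unproven, but two agreeing hairpins can't exclude it, since both would trigger it. I'll first assay five other expressed families, including distant ones, across both hairpins and conditions, with no-reverse-transcriptase controls. Then I'll compute 2^(−ΔΔCt) with confidence intervals against the non-targeting control. If others dropped, I'll give the modelers a combined effect of several families, because HERV-W might start the response while supplying little of the RNA.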